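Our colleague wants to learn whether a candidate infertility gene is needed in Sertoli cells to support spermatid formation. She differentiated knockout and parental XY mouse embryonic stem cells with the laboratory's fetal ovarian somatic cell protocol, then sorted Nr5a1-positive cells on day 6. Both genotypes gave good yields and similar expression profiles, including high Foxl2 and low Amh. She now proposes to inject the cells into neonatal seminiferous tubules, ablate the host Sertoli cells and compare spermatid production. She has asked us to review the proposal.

The donor cells should be remade before any injections. Nr5a1 marks gonadal somatic cells of either sex, and her profiles indicate ovarian-like cells. Both grafts could fail regardless of the gene's role.

The essential correction is to inhibit WNT from day 4 with 20 μM IWR1. She should preserve the earlier CHIR99021 treatment and keep the day 4 BMP4 and FGF9 at 20 ng/mL and 2 ng/mL, respectively, ideally with 10% KnockOut Serum Replacement. BMP's ovarian role in the embryo is no reason to remove it, as this mixture produces functional Sertoli-like cells.

She should then wait until about day 8 and collect the Nr5a1-high, Sox9-high, PDGFRα-negative fraction. Parental cultures with and without IWR1 will show whether Amh has increased and Foxl2 has declined. Any knockout defect at this stage should be assessed separately from graft function.

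After injection and host ablation, she should culture the tissue for five to seven weeks and score spermatids within donor-lined tubules. Mature sperm should not be expected. Functional evidence rests on one line, so her parental cells must support spermatids before a knockout failure is interpretable.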